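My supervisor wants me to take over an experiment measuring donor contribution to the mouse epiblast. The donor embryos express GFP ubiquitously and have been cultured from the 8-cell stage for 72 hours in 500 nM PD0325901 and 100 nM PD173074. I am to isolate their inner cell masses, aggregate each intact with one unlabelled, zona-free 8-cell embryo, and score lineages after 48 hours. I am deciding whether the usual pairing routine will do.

I should pair them in the ordinary way, without choosing a contact face.

The age of the donors made me pause. An untreated inner cell mass at about E4.5 has a polarised sheet of primitive endoderm on one side. That sheet has to be placed against the host, because otherwise it stays outside where trophectoderm ought to be, producing an embryo that may implant but fails before birth. A ubiquitous GFP label would not show me which side was which.

These donors, however, have spent the whole 72 hours in MEK and FGF receptor inhibitors, which prevent primitive endoderm from forming. Their inner cell masses consist of epiblast alone. There is no sheet to leave exposed, so I have no reason to obtain an endoderm reporter line.

I will stick each mass to its host in M2 with phytohaemagglutinin, rinse, and culture in KSOM under oil. At 48 hours I will stain and count as planned, expecting donor epiblast with host-derived endoderm and trophectoderm. Development to term is untested for such donors, but our endpoint is the blastocyst.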